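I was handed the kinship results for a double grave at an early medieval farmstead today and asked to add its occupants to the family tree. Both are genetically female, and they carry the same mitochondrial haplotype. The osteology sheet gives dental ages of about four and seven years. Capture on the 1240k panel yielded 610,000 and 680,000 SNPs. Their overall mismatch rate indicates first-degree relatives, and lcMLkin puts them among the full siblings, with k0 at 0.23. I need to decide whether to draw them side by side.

What could make that label wrong? The estimate of k0 describes the fraction of the genome in which the two share no allele identical by descent. It should be about 0.25 for siblings and zero for parent and child, but lcMLkin can overestimate it enough to put a mother and daughter in the sibling cluster, even above 500,000 SNPs each. Matching mitochondria would fit either relationship. If these were two grown women, I would look at shared segments and mismatch rates along the chromosomes before giving them a generation.

But they died at about four and seven. Neither reached puberty, so neither was anyone's mother, and the uncertainty in dental ageing is far too small to change that. With parenthood excluded in both directions, a first-degree pair must be full siblings. Imputing their genomes to choose between the two relationships would answer a question that the teeth have already answered.

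I can therefore go ahead in the ordinary way.

1. I will accept the lcMLkin classification and enter the girls as full sisters, recording the SNP counts, k0 and ages at death.

2. I will draw them in one generation under the same two parents, using placeholders unless those parents are among the sampled adults. Their mother should carry their mitochondrial haplotype.

3. I will leave birth order unmarked unless the excavators confirm that they were buried at the same time, since the child who lived longer need not have been born first.

4. As with any addition to the tree, I will compare the relationships it predicts with the existing pairwise table. Each other family member should be related to both girls in the same degree, allowing for normal scatter in the estimates.

They go into the tree as sisters, and I do not need to request any further analysis.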